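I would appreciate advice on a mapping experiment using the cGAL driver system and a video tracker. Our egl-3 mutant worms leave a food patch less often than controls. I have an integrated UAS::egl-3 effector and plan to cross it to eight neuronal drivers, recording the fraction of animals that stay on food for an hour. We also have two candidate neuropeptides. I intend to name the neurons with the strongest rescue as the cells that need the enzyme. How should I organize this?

Build the conclusion around removing the endogenous enzyme. Like a direct promoter fusion, a driver only reveals which cells can supply enough EGL-3. Convertases sometimes rescue from cells with no detectable substrate, possibly after being secreted. The evidence comes from dauer formation and is slim, while other traits are fully rescued by certain neurons and not by others. Nobody knows why, so find out how your behavior responds.

1. If the defect is weak, sensitize the strain by deleting a redundant ligand, if you know one. Losing a convertase can remove opposing signals together.

2. Locate egl-3 and both candidate peptides with separate reporters that preserve genomic context.

3. Include drivers for the peptide-producing neurons, other neurons, intestine and muscle. Muscle normally lacks EGL-3 and tests distant action. Any of these might rescue, so use siblings lacking the driver as negative controls, and compare them with non-transgenic mutants to detect effector leak.

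4. Compute rescue as (M − T)/(M − B), using the fractions staying on food in the mutant (M), the driven animals (T) and the same background with intact egl-3 (B). Measure expression before ranking drivers.

5. Verify driver specificity with something cell-bound, such as a tagged receptor from the pathway.

6. If a distant tissue rescues, delete the candidate peptides and see whether rescue disappears. Blot tagged precursor from rescued animals with enzyme-null and uncleavable controls. For disulfide-linked peptides, run both reducing and non-reducing gels, because a terminal tag can miss a failed distal cut under reduction. Even a positive blot will not prove that cleavage happened outside cells.

7. Excise endogenous egl-3 in each candidate cell group, track those animals, and repeat the rescue with single-copy promoter fusions.

Say that neurons need the enzyme when removing it there impairs food leaving. If they only rescue, call them a sufficient source.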